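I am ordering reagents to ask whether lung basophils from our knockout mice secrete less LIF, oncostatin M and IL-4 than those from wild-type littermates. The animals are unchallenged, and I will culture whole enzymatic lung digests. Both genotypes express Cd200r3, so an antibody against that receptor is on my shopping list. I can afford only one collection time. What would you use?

Order anti-FcεRIα, clone MAR-1, use it at 1 µg/mL, and collect at 3 hours. It triggers all three cytokines in unprimed lung digests. The same dose of anti-CD200R3, clone Ba13, may trigger none despite the gene being expressed, making both genotypes look unresponsive. Waiting 24 hours raises background and loses the LIF signal. Compare each genotype with its own isotype wells. Findings are not uniform across labs, so first try both clones on wild-type cells and confirm that IL-4 rises above isotype.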